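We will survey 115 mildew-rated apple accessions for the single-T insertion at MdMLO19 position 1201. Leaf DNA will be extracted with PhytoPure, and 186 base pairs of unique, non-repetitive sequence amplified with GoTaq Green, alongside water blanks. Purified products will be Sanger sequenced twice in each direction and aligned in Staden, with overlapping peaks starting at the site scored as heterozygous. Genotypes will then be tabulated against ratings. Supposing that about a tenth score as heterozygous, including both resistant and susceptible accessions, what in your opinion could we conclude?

Let's follow the DNA and ask whether anything besides a second allele could give us overlapping peaks. Apple leaves bring polyphenols and polysaccharides, but whatever survives PhytoPure, including residual chloroform or alcohol, would weaken the reaction without inserting a base. GoTaq Green's dyes leave during purification, and Taq's extra A sits at the product's end. Leftover primers would muddle a read from its beginning, while stray dye terminators make local blobs. Our water blanks watch for contaminated reagents.

Polymerase slippage is the best candidate, because it can mimic a one-base insertion. However, a shadow approaching half the signal would need a long repeat, and our sequence is non-repetitive. Its uniqueness also makes a co-amplified paralogue unlikely. If both directions read cleanly up to position 1201 and then split into two sequences offset by one base, we can trust the heterozygous calls.

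Now, could we overread the ratings? Resistance from MLO loss is normally recessive, since one working copy still gives the fungus what it needs. We would therefore expect heterozygotes to vary with their genetic background. About twelve carriers among 115 means an allele frequency of roughly 5% if there are no homozygotes, and random mating would predict fewer than one of those.

We can conclude that the insertion really is present in about a tenth of this collection, and that one copy is not sufficient for resistance. Resistant carriers probably owe their resistance to other variants. A small dosage effect remains possible, and to learn whether two copies protect, we would cross carriers and rate the homozygous offspring against their siblings.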